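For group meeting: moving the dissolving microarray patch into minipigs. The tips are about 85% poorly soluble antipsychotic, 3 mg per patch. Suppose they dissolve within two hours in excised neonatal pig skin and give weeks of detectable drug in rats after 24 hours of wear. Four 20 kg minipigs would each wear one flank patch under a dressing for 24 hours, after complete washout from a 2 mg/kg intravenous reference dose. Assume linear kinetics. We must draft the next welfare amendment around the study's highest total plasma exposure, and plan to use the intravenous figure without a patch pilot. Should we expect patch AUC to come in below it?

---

I'll start with the doses. A 20 kg minipig given 2 mg/kg receives 40 mg intravenously, while one patch holds 3 mg, or about 2.6 mg if that figure is the total tip mass. With linear kinetics, total AUC is the dose reaching the circulation divided by clearance. Each animal is its own reference, so even complete absorption gives a patch AUC of only 7.5% of the intravenous value.

Could the weeks of detectable drug in rats overturn that? Tips that dissolve in two hours can leave poorly soluble particles in the skin, and these keep releasing drug after the patch comes off. That stretches the curve, but it cannot add area beyond what 3 mg supplies. Likewise, occlusion, skin thickness and insertion depth may change the rate and fraction absorbed, but I have already assumed that everything gets in.

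What remains is clearance or measurement. Clearance would have to fall more than thirteenfold between periods to close the gap, which is implausible in healthy animals, and growth would tend to raise it. Complete washout removes carryover. Sparse early sampling could underestimate the intravenous AUC, and a long, flat tail could make the patch extrapolation imprecise, but with ordinary sampling neither should approach that margin. Local skin tolerance is a separate matter from the plasma exposure the amendment concerns.

So yes, I expect patch AUC to come in well below the intravenous figure, at no more than about 7.5% of it and probably less. I am very confident because this rests on mass balance, and I would draft the amendment around the intravenous exposure as planned, without a patch pilot.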